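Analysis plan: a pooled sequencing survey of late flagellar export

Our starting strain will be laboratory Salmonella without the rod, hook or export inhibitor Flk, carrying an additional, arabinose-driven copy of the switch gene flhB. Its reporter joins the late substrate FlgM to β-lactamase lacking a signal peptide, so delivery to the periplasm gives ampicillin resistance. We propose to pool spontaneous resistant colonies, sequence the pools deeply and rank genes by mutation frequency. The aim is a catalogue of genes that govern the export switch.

Colonies will be sorted by their need for flagellar export before any DNA is pooled. In this strain, selection yields mutants in the general secretion gene secY as well as in the flagellar pore genes fliP, fliQ and fliR. An unsorted pool would rank them together and lose the link between each variant and its behaviour.

1. We will grow ten independent cultures with 0.2% arabinose and spread 10^9 cells of each on bile-salt agar containing 0.2% arabinose and 15 µg/mL ampicillin. After a night at 37°C, we will replica-plate onto the same medium.
2. We will pick colonies at random, because we want frequencies, and archive each with its culture of origin.
3. We will disable flagellar export in each by deleting fliP, then repeat the resistance test.
4. Isolates that remain resistant will be excluded from the catalogue. We will examine their secY and the reporter's upstream junction, where deletions can add a signal peptide.
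5. For isolates that turn sensitive, we will pool and sequence the archived originals, reading flhBAE and fliE–fliR first. Candidate variants will be traced to individual isolates and mapped.
6. We will delete fliK, which encodes the hook-length ruler, in those originals. This blocks pore mutants but spares mutants missing FlhB's cleaved domain. Because fliK mutations also arise, assignments will rest on sequence.
7. If a recessive allele dominates, we will provide the wild-type gene and reselect.

A collaborator may ask, "What actually makes these mutants export the reporter, and would another explanation change the plan?"

The secY mutants most probably admit it to the Sec pathway. Altered pores might slow FliK enough for it to flip FlhB with no hook present, or might make the switch easier to trip. The sorting relies on none of these explanations, only on FliP being essential for flagellar export. We will therefore delete, retest and then pool.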